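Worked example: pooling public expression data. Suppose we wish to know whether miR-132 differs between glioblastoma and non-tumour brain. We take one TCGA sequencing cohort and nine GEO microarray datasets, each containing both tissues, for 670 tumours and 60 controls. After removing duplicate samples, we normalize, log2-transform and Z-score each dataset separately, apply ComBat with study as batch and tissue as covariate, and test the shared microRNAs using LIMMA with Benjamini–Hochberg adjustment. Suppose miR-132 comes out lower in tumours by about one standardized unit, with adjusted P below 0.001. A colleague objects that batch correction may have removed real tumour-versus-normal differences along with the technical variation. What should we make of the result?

I first ask whether study and tissue can be separated. Batch correction erases biology when the two are confounded, but every dataset here contains both tissues, and ComBat is told to preserve the tissue effect. Z-scoring within datasets changes the scale while keeping the direction of each contrast. Any remaining over-correction would tend to shrink the difference, so it would not explain finding one.

I also consider the opposite risk. With unbalanced groups, protecting tissue in ComBat and then testing the adjusted values can overstate significance. However, 60 controls against 670 tumours gives a standard error of roughly 0.14 standardized units, making the effect about seven standard errors. Even a substantial underestimate of uncertainty would leave it convincing.

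I would accept that miR-132 is lower in glioblastoma than in non-tumour brain in these data, and the colleague's objection does not undermine that. Showing the contrast within each dataset before ComBat would demonstrate it directly. The estimate is in standardized units and cannot be read as a twofold change. Because miR-132 is abundant in neurons, it describes a bulk tissue difference without establishing repression within tumour cells.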